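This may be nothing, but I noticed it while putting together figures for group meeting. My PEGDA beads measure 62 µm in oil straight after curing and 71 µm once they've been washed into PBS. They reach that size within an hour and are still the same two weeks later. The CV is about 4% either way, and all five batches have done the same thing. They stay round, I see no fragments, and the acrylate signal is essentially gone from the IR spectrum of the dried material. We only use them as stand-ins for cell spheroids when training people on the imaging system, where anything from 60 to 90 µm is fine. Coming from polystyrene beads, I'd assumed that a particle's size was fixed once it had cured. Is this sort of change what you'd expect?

Yes, that's normal swelling, and your beads sound fine. Polystyrene takes up almost no water, but cured PEGDA is a hydrogel. In oil it holds only the water it was made with, while in PBS it absorbs more until the stretched network resists further expansion.

Going from 62 to 71 µm is about a 15% increase in diameter, or 50% in volume, which is quite ordinary for PEGDA. The quick plateau, unchanged CV and agreement across five batches show that it's reproducible. The stable size, intact beads and loss of the acrylate signal are also what you'd expect from a well-cured network.

At 71 µm they're comfortably inside your 60 to 90 µm range, so there's nothing to change. For group meeting, label each measurement with its medium and quote the PBS diameter as the working size, since that's what people will see on the imaging system.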